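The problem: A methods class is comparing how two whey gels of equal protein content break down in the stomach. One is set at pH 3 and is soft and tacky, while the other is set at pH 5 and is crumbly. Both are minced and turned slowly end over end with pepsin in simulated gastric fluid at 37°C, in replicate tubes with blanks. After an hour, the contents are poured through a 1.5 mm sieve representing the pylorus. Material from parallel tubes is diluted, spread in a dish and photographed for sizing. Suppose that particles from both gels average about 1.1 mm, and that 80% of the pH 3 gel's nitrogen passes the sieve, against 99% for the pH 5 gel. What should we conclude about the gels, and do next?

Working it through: At face value, the pH 3 gel resists breakdown, since it leaves 20% of its nitrogen behind against 1% for the other. Yet the photographs give both gels the same average size, below the mesh opening. Either the average conceals large pieces, or something besides fragment size governs passage.

Unequal protein loading cannot explain the gap, because the gels are matched, and blanks account for nitrogen from pepsin. A difference in buffering could alter pepsin activity, but slower digestion would still have to leave something that the sieve retains. A coarse tail is a serious candidate, since a few large pieces can hold a fifth of the mass while barely moving an average based on counts.

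Tackiness offers another route to exactly the same numbers. Small, sticky fragments could gather into clumps during slow tumbling, or cling to the mesh and tube. The sieve receives the contents undiluted, whereas the camera sees them after dilution and spreading, which could pull such clumps apart. Both measurements could then be accurate while describing different objects. Replicate tubes would reproduce this faithfully, and nobody has examined the retained material itself. The distinction matters because loose clumps formed under gentle rotation might not survive stomach contractions, while a mesh surface says little about adhesion to mucus.

The next step is to repeat the digestion and look at that missing fraction for both gels. Photograph what remains on the sieve undisturbed, then gently rinse it, along with any tube residue, using a fixed volume of cold, pepsin-free gastric fluid. Measure nitrogen in the rinse and in the remainder. If the material separates into small fragments and the gap closes, sticking caused the difference. If coherent pieces larger than the mesh persist, the pH 3 gel really does leave more coarse material.

Sticking seems the likelier explanation, given the texture, but it is unproven. For now, the supported conclusion is only that less pH 3 gel passes this sieve, and any claim of slower digestion or gastric emptying should wait.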